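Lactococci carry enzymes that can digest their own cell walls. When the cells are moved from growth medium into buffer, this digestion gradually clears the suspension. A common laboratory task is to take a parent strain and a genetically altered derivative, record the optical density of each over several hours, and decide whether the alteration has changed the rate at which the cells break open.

The choice of incubation conditions can decide the answer. Clearing in buffer at 30 °C is often too slight to distinguish strains. The customary accelerator, Triton X-100, disrupts membranes and may make unlike strains behave alike. Warming also accelerates lysis, so **buffer at 37 °C without detergent should be a central comparison.**

1. Grow three or more separate cultures of each strain to an OD600 near 0.6.
2. Centrifuge at 5,000 × g for 15 minutes at 4 °C. Wash once in 50 mM potassium phosphate, pH 7.0, and resuspend in it to about 0.7.
3. Prepare a 30 °C plate and a 37 °C plate, each holding every suspension with and without 0.05% Triton.
4. Read every 15 minutes, subtract blanks, and calculate percentage lysis as 100 × (1 − current OD/starting OD).
5. Weigh each condition's strain difference against culture-to-culture scatter, and repeat another day.

Separation only without detergent hints at a membrane change, particularly if halos on killed Micrococcus agar match. That interpretation is unproven. Separation that survives detergent points more toward the wall or its hydrolases.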